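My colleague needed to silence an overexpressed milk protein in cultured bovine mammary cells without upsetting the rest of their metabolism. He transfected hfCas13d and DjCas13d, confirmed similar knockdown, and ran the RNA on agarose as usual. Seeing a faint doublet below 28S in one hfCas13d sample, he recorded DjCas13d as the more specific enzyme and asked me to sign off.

I would withhold approval. Intact rRNA can hide extensive DjCas13d damage, while the generally gentler hfCas13d occasionally yields that doublet. It justifies neither ranking nor excluding them.

He should coexpress untargeted mCherry from matched backbones and measure it in triplicate at 48 hours. For each enzyme, he should divide background-corrected fluorescence with the targeting guide by that with its non-targeting guide. At similar knockdown, the ratio nearer one wins, because reporter loss tracks transcriptome disruption better. This is unverified in bovine cells, so RNA-seq should settle a close or critical decision.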